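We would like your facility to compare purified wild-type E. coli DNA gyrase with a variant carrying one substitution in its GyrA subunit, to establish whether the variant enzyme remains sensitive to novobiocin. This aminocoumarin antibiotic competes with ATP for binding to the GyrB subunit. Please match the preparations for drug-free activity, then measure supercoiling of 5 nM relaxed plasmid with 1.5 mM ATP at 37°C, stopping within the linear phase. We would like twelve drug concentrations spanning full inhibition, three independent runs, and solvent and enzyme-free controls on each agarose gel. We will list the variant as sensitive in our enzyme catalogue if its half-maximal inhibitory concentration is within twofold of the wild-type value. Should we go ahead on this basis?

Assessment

The substitution is in GyrA while novobiocin binds GyrB, so I expect sensitivity to be retained, but the subunits are mechanically coupled and the measurement is worth making. What matters is whether the half-maximal concentrations could agree or differ for a misleading reason.

Matching activity could mean adding more of a sluggish variant, and extra enzyme can soak up a tightly binding drug. Novobiocin binds in the region of 10 nM. With a Michaelis constant for ATP of roughly 0.3 mM, competition from 1.5 mM ATP raises that about sixfold, to around 60 nM. Depletion adds about half the concentration of binding sites. Supercoiling 5 nM plasmid normally takes a few nanomolar gyrase or less, so even several times more variant would fall well short of doubling the midpoint.

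A change in ATP affinity could also move the curve without altering drug binding. However, the catalogue entry concerns whether the enzyme is inhibited, and both preparations face the same, roughly physiological, ATP concentration. Any such shift would be a true change in sensitivity under those conditions.

Could the gel conceal a real difference? If reactions ran to completion, partly inhibited enzyme could catch up and distort the curves, but stopping in the linear phase prevents that. The solvent and enzyme-free lanes define the two ends of the scale on each gel and would expose inhibition by the vehicle. Appreciable nuclease contamination would show up as nicked or linear plasmid, which cannot pass for supercoiled product.

As for precision, twelve concentrations over three orders of magnitude are spaced slightly less than twofold apart, and fitting the whole curve locates the midpoint more finely than that. Three independent runs should adequately separate an unchanged enzyme from a meaningfully resistant one.

I see no reason to alter the design, and I am confident that it supports the listing you intend. Please go ahead on this basis, using the twofold criterion.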